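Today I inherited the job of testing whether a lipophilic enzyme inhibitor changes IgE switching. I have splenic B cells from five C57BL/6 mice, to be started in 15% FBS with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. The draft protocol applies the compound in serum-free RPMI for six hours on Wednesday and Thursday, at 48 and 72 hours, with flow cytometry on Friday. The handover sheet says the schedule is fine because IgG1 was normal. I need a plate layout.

What catches my eye is that twelve hours without serum were approved on IgG1 alone. Taking out FBS takes out its glucocorticoids, which support IgE switching but matter little for IgG1. My vehicle wells could be short of IgE and still pass that check. Keeping the stimuli and 2-mercaptoethanol will not cover the loss.

I need steroid in both pulses. I'll start with corticosterone at 100 ng/mL, roughly 290 nM. B-27 would supply it, but its albumin could soak up my compound, and I have no reason to expect defined lipids to substitute.

First comes a calibration plate. Each spleen gets split into continuous serum, bare pulses, and pulses with 30, 100 or 300 ng/mL, since the best dose is unsettled. During pulses I'll keep 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40 in every arm. All wells get equal solvent and washes, then go back into serum medium.

At 96 hours I'll give the cells one minute in 0.1% trypsin so that captured IgE isn't counted as switching. Then I'll quench in cold serum, fix, and stain inside the cells for both isotypes.

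My recovery score is (IgE% with steroid − IgE% with bare pulses) / (IgE% in continuous serum − IgE% with bare pulses). I want about one. Much more would mean I'm boosting IgE beyond its usual level.

I'll test my reasoning too. Pulsing a nontoxic dose of the receptor antagonist mifepristone into complete medium ought to cut IgE and leave IgG1 alone, while dexamethasone ought to raise epsilon germline transcripts selectively.

Only then will I run inhibitor against vehicle, with identical corticosterone in each. I'll keep a pair without steroid as well, because the compound might work by blocking the steroid's input, as IκB kinase inhibition does. Whatever I conclude will apply to these mouse cultures only.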